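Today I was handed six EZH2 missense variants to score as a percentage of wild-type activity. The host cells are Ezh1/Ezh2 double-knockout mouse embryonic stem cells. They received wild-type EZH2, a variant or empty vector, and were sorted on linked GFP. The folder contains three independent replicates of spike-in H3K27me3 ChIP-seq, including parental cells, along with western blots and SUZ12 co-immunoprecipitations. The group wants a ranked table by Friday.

The natural first move is to call empty vector 0% and wild-type rescue 100%. That works provided the empty-vector cells have the same background methylation as the cells carrying variants.

When would they differ? In an EZH2 single knockout, EZH1 protein can rise, then drop again once any assembling EZH2 is supplied. Unrescued cells may then hold extra H3K27me3, so subtracting their signal understates the variants, and a catalytically dead rescue makes the better zero. But that requires EZH1, and these cells have lost both genes. PRC2 has no other catalytic subunit to fall back on. Empty vector is a sound zero here, and I can work with the samples I have.

First, I will check the westerns for comparable, near-endogenous expression and the SUZ12 pull-downs for assembly. Any variant that fails either gets a flag, since its score would reflect more than catalysis.

Second, I will define one set of Polycomb target regions from the parental cells and sum the spike-in-normalized signal over it in every sample. I will call that sum S.

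Third, I will look at the two ends of the scale. Empty vector should be close to assay background, and wild-type rescue should come near the parental level.

Fourth, I will calculate activity within each replicate as 100 × (S_variant − S_empty)/(S_WT − S_empty).

Fifth, I will rank the variants by their means and show all three replicate values, so nobody reads much into a gap smaller than the scatter.

If a variant lands at zero, I will describe it as failing to restore H3K27me3 in cells. This measurement cannot tell a broken active site from a failure to engage nucleosomes. Nothing here calls for more cloning, so Friday is realistic.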